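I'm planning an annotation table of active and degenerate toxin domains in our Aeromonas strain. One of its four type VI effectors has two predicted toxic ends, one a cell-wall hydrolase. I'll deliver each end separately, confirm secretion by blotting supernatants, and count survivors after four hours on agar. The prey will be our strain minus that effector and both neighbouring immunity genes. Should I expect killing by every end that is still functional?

Most people would worry that truncation prevents export, but your supernatant blots will catch that. I'm more concerned that you will judge whether something works by its effect on a single target, the organism that makes it. Taking away a known defence leaves everything else about that target unchanged. If it is insensitive for another reason, a working agent and a broken one give the same reading.

Here the known defence is the immunity protein, and the reading is survival of Aeromonas. Your hydrolase could leave the counts untouched and enter the table as degenerate, with its immunity gene written off beside it. I can't say how likely that is, since the direct evidence comes from one Aeromonas effector and the mechanism is unknown.

A delivered, functional domain can fail to kill its producer's species even with immunity deleted, so your table needs a second prey. Express each end in laboratory E. coli, adding a periplasmic signal peptide to the hydrolase, to see whether it is susceptible. Then delete all four effectors from the attacker, since their killing would mask your constructs. Check that it still secretes Hcp but kills no more than a secretion-deficient mutant. Use it to deliver each truncation into both species, carrying an empty vector, either immunity gene, or both. List an end that kills only E. coli as active but prey-dependent. If it kills neither, mark it unresolved and try other species or conditions.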